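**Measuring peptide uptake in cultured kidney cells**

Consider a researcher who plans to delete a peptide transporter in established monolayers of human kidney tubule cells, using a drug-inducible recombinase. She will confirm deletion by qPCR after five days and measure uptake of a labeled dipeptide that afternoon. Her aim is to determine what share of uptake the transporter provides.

A transporter can persist well after induced deletion has removed its mRNA, making its contribution look too small. This occurs in mouse kidney and is reason to check these cultures, whose timing is unknown. On the intended assay day, the researcher should measure both transcript and membrane protein in parallel wells. After correction for loading, protein loss is one minus the ratio of deleted to control signal. If only the transcript has fallen, she should first try a longer wait and blot again. Uptake should be measured once both are down about 90%.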